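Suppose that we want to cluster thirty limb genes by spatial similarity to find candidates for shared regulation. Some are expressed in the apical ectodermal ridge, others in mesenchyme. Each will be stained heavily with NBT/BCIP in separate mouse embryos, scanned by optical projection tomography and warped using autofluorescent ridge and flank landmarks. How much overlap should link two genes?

Clustering treats shared coordinates as shared tissue, but neighbours that a method can't separate also share coordinates. Cellular RNA is similarly mistaken for the cargo of virus shells because it purifies in their band.

Here, heavy stain obscures the ridge landmarks. Ridge signal turns out to move into the mesenchyme, leaving no gap, probably because both alignment and resolution are inadequate. Genes from different layers would cluster together.

Before choosing a threshold, detect strong ridge genes with fluorescent tyramide, omitting glutaraldehyde. This can lessen false overlap, though touching layers remain unreliable. Then map known ridge-only and adjacent mesenchyme-only markers. Treat overlap about as deep as theirs as unresolved, and accept such links only after sectioning or double labelling.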